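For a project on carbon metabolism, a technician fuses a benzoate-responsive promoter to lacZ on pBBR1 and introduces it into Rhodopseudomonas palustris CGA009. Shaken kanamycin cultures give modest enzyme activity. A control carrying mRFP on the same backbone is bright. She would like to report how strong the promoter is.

Question 1. Does the bright control validate her measurement?

No. Kanamycin can sustain pBBR1-mRFP while lacZ versions, like RSF1010-mRFP, drop below one plasmid per chromosome, making promoters look weak.

Question 2. What evidence does she need?

She needs the qPCR ratio of marker to chromosomal dxs in the fusion strain itself. She should also record how soon each candidate antibiotic halts wild type, and whether cells recover within ten days on drug-free agar.

Question 3. What if the ratio is below one?

She should switch to this strain's default, gentamicin at 300 µg/mL, with the matching marker, and recheck.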